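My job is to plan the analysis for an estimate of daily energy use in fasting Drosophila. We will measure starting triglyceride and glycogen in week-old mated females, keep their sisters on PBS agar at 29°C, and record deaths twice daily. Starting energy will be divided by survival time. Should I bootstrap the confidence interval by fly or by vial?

By vial, but the denominator assumes that life ends when fuel does, in a treatment that alters more than fuel. Wherever a second stress can end things early, unspent stores get counted as spent, and resampling cannot reveal it.

PBS changes the flies' salt and mineral supply too, and they can die on it before their reserves demand. Dividing the whole store by that shortened time would inflate daily energy use. The cause is unknown, and the sparse evidence offers no correction factor.

I'll ask for 2% agar containing the holidic diet's salts, trace metals and buffer, with PBS and water agar alongside. We should allow about ten days, which also covers the late lipid changes. Since acetic acid contributes about 10 kcal/L, I want a pH-matched version without it. We'll measure triglyceride and glycogen again near death, and I'll calculate the rate from what was actually consumed.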